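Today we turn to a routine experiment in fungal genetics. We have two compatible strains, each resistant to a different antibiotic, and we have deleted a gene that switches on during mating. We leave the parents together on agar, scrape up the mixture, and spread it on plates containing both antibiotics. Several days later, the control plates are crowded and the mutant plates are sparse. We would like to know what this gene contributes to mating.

Above all, look at fusion directly, before anything has to grow. Make one parent fluorescent, allow 24 hours for mating, and find about 100 pairs joined by conjugation tubes. What fraction have signal in both cells? Divide that by the wild-type fraction, and write down F.

Why bother, when we have plates? Because a plate multiplies the chance of fusing by the chance of growing afterward. You may object that a dikaryon already holds both resistance genes. It does, but it may still fail to found a colony. In *Cryptococcus deneoformans*, nuclear fusion often comes early. Remove KAR5, which promotes it, and cells still join normally, yet colonies drop three- to fourfold, even with one normal parent. In *C. neoformans*, whose nuclei wait until the basidium, you would expect no such drop.

Now build the remaining experiment around that distinction. Establish your fungus's timing by coloring the parental nuclei differently and examining early products. Insist on two colors within one nucleus, because unisexual growth makes cells with single nuclei too.

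Where karyogamy is early and might be blocked, include platings with three to four times as many cells, and refine them with trial dilutions. Treat this as a starting guess, since the timing argument rests on two species and few backgrounds.

Next, perform crosses with zero, one and two mutant parents side by side. Correct your counts for dilution, divide double-resistant colonies by the nonselective total, and normalize to wild type. Write down R.

Finally, put your two numbers together. A small F identifies a cell fusion defect. A normal F beside a small R points to trouble afterward, and if pairs form equally often, R/F estimates relative outgrowth. You have not yet seen anything arrest or die, so look for an excess of products with separate nuclei and, ideally, follow their fates.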